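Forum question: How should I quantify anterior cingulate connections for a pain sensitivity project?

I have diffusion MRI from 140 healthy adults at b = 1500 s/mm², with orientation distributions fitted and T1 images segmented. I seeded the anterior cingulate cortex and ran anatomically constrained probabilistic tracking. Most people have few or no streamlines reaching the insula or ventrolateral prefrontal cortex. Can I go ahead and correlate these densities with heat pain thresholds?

Best answer: Most people would first add seeds, but dominant anterior–posterior bundles in deep frontal white matter keep diverting streamlines from these lateral routes. Your zeros may be false negatives.

If that orientation dominates your crossing region, align participants' voxels and orientations. For every voxel and direction there, compute the amplitude's standard deviation across participants. Divide each person's amplitude by it in native space, then retrack with unchanged settings. This favors weak, consistent orientations.

Evidence is limited, and multi-tissue deconvolution is untested, so check routes against macaque tracing and report both versions.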